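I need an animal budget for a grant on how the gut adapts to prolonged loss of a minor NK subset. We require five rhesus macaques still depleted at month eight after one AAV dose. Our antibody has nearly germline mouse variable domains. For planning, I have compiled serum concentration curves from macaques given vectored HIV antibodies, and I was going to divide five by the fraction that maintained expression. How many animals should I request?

Those curves come from heavily mutated antibodies, which tend to attract anti-drug responses, so your calculation could greatly inflate the cohort. Unaltered mouse variable domains can support months of depletion.

Budget first for a small, uninfected pilot without immunosuppression. Put your domains on rhesus IgG1-LS, include three miR-142 target sites, and give AAV9 intramuscularly at 3 × 10^12 genome copies/kg. Then divide five by the fraction still depleted at month eight, using its lower confidence bound for contingency. Evidence beyond one antibody is lacking, so do not assume universal success.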